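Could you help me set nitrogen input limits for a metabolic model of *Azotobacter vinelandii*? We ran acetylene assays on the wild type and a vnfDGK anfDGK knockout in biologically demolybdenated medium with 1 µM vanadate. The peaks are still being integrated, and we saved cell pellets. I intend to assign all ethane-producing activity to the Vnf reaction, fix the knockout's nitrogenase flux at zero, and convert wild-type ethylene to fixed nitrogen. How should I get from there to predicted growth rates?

Revisit both assignments before predicting growth. Your knockout may well reduce acetylene as fast as the wild type, with the same ethane share of roughly 0.6%. It accumulates plenty of NifDK, and its surviving vanadium cofactor pathway plausibly supplies that protein. Your rules would either discard real activity or credit it to deleted genes.

First, calculate each strain's rate against cell-free blanks, leaving the knockout unconstrained.

Second, assign proteins using PCR and immunoblots for NifDK, VnfK and VnfG. Do not borrow the wild type's low NifDK abundance for the knockout.

Third, send pellets for ICP-MS. Multiply pmol Mo by about 0.2 to estimate the nmol ethylene/min that conventional NifDK could supply. If the measured rate far exceeds this, add a provisional Mo-independent NifDK activity. The evidence is thin, and attributing it to FeV-co would take a vanadium-free control and analysis of the purified protein.

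Finally, set each strain's nitrogen limit from ¹⁵N₂ incorporation, and test the predictions against growth without ammonium. Matching ethylene rates need not mean matching nitrogen fixation, so a shared conversion factor is unsafe.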